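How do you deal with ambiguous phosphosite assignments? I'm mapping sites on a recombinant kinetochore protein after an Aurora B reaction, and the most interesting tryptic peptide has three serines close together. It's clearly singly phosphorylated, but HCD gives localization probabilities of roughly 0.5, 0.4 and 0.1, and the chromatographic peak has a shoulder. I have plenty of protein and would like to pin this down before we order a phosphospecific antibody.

I would try separating the peak first, because that shoulder suggests two positional isomers, and both sites may be real. Run a shallow gradient, around 0.1 to 0.2% acetonitrile per minute, targeting the precursor throughout. Use EThcD if available, or otherwise try HCD at normalized energies of about 22, 27 and 32. Plot the phosphate-retaining fragments that distinguish the serines. Different elution profiles indicate isomers. Don't rely on ions that have lost 98 Da, since they look like water loss from unmodified fragments.

If it stays ambiguous, these are the best next steps:

- Digest with Glu-C, Asp-N or chymotrypsin, whichever best separates the serines. Lys-C often gives more highly charged peptides that suit ETD.
- Buy the three singly phosphorylated peptides and compare spectra and retention times. Spiking in heavy versions is the most convincing test.
- Make single alanine mutants as supporting evidence, remembering that the kinase may switch to a neighboring serine.

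Run a short time course with less kinase too, say 2, 10 and 30 minutes, to reveal the preferred site. Aurora B favors an arginine two residues upstream, and phosphorylation there often hinders trypsin, so allow three missed cleavages.

Before ordering, look for evidence that the site is used in cells. Ask for depletion against the unphosphorylated peptide, and test the antibody against all three phosphoisomers.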